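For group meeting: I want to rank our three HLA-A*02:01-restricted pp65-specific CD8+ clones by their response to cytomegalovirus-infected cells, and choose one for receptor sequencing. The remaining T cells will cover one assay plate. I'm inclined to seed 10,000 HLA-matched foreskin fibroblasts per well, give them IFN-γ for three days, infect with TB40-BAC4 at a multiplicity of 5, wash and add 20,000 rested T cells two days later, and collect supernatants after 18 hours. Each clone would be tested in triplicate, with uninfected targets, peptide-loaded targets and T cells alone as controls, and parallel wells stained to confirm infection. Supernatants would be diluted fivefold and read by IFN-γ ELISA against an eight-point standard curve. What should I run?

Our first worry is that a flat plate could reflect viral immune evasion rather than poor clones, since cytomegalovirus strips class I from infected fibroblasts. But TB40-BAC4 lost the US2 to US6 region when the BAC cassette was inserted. US11 remains, however, and HLA-A2 is one of its targets. What would we rank on if that one protein were enough? Peptide controls would show only that the clones work, and our cells would be gone.

The gene list cannot tell us how large the effect is. What has been found experimentally is that pp65 recognition of this strain can fall to background when T cells arrive at 48 hours, even with IFN-γ priming. The evidence is thin and labs differ, so our plate should test that condition without depending on it.

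We should keep the planned wells and add triplicates of the same fibroblasts infected with AD169, which delivers abundant pp65 and tends to be recognized. That makes 45 wells. We'll read the TB40-BAC4 and uninfected supernatants undiluted, keeping dilutions for positive controls. If TB40-BAC4 gives clear responses, we'll rank on those, background-subtracted and relative to peptide. Otherwise we'll choose on AD169 and state that the ranking applies to that strain.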